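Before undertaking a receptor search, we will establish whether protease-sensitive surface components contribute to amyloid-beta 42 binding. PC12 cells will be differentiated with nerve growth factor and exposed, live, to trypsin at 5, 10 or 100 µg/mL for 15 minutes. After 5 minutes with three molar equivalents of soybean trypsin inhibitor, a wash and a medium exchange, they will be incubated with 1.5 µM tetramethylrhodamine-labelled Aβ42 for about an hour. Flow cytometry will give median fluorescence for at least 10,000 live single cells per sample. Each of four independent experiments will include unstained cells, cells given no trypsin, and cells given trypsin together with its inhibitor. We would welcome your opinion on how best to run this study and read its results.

Your highest trypsin dose is about 4 µM, so it is worth asking whether carryover could digest the 1.5 µM peptide. The inhibitor will be about 13 µM, with an affinity around nanomolar or better, leaving roughly a nanomolar or less of free enzyme. The wash and medium exchange should then cut total enzyme by a hundredfold or more. Some complex may dissociate on dilution, but a large signal loss would require digesting much of a peptide present in many thousandfold excess over free enzyme. That is unlikely, and your trypsin-plus-inhibitor control would reveal it.

The hour of labelling also allows internalization and some replacement of surface proteins. Recycling takes minutes to tens of minutes, whereas replacing the whole cleaved population generally takes hours. I would expect recovery to soften a reduction without erasing it. A parallel incubation on ice would help separate surface binding from uptake.

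Finally, 1.5 µM is roughly 10^15 molecules per mL, against perhaps 10^11 to 10^12 protein sites for a million cells. Peptide will not run out, but high-affinity sites may saturate while lipid binding and aggregation add signal. This limits what a negative result means, without undermining a clear decrease.

I would run the study essentially as planned. Premix the trypsin and inhibitor for that control, use one consistently prepared peptide batch per experiment, keep serum out of the digestion, and harvest without further protease, retaining any detached cells. Subtract the unstained median and express each result relative to untreated cells. A dose-dependent fall, with preserved viability and scatter and a normal inhibitor control, would show that protease-sensitive surface components contribute and would justify the receptor search. It would not establish a single direct receptor, and residual signal could reflect lipids, resistant proteins or replenished sites.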